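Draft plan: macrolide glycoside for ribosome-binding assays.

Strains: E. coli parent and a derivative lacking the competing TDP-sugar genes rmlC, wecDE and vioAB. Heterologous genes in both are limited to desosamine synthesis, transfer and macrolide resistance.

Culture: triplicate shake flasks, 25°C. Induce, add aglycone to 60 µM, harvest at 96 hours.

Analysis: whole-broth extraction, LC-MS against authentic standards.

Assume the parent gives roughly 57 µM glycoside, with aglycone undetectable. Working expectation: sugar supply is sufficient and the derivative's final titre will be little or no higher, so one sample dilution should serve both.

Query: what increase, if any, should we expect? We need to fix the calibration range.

Each molecule of glycoside requires one molecule of the added aglycone, and neither strain has the genes to make more. The ceiling is therefore 60 µM. At roughly 57 µM, the parent already converts about 95 percent, leaving room for a gain of only about 3 µM.

Removing competing pathways could enlarge the TDP-desosamine pool and speed conversion, but a faster reaction adds little at 96 hours if the parent has exhausted the substrate by then. The deletions could also reduce transfer of native sugars to the aglycone, a diversion that disappearance of the substrate alone would not reveal. However, the desired product is measured against an authentic standard, so such side products, together with degradation and handling losses, must fit within the missing 3 µM or so.

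A large hidden pool is similarly unlikely. Extracting whole broth collects both cellular and secreted product, so altered export or envelope properties in the derivative should not create an apparent gain. Evaporation could concentrate the cultures slightly, but at 25°C it should be modest and similar for both strains. The deletions might impair growth and lower the derivative's titre, though they cannot raise the ceiling.

The working expectation is sound, and confidence is high because it rests on mass balance. The increase should be between zero and about 5 percent, probably too small to distinguish from variation among triplicate flasks. One dilution should serve both strains, with calibration covering the equivalent of roughly 5 to 75 µM in the original broth.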